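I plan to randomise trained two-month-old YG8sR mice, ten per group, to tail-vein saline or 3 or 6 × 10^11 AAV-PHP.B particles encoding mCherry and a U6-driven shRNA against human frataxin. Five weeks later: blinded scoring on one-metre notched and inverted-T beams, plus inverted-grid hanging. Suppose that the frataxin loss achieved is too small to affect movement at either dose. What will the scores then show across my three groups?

If this experiment misled you, the likeliest route would be a dose-related motor deficit that you attributed to frataxin loss. Saline controls for the injection, but not for capsid, mCherry or hairpin, and a frataxin assay showing some knockdown would only make the mistake more convincing. So the question is whether the vector alone is likely to impair these mice.

For a mouse of roughly 20 to 25 g, your doses are about 1 to 3 × 10^13 particles per kilogram. That is an ordinary range for PHP.B reporter vectors and is generally well tolerated. Liver and dorsal root ganglion injury are mainly concerns at higher doses, and an early inflammatory response should have settled by five weeks. Capsid and mCherry are therefore unlikely to move your scores.

The hairpin deserves more thought. Strong U6 expression can saturate microRNA processing or silence unintended transcripts, harming neurons or liver. To change beam crossing or hanging, however, it would need to cause appreciable cerebellar or sensory dysfunction, or make the mice ill. Intravenous delivery gives neurons far fewer vector copies than direct brain injection, where such neurotoxicity is a greater concern. The liver receives more, and an unlucky sequence could cause trouble, but illness sufficient to impair performance would usually show as weight loss too. I consider this possible, but not the expected outcome.

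Under your assumption, I expect the three groups to overlap in crossing times, foot slips and hanging times, with no consistent dose trend. Any mild YG8sR phenotype or practice effect will be shared by all three. Record body weights, and if a deficit does emerge, check liver enzymes and compare against a dose-matched non-targeting hairpin vector, then a second frataxin hairpin, before calling it frataxin-dependent ataxia.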